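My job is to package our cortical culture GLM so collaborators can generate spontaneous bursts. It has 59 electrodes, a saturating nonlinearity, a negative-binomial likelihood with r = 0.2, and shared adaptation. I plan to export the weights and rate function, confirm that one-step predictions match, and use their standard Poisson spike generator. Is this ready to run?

The mean survives this transfer, but the scatter changes, and that scatter gets fed back. Once self-excitation has saturated, a lucky surplus does little, whereas a shortfall can shut everything down. Steadier output can thus make activity harder to stop.

Our excess variance, λ²/r, falls mostly inside bursts. My collaborators would get overlong bursts and take them for the culture's behaviour. My one-step check would pass regardless, because it runs on recorded spikes.

Overdispersion probably does more to terminate bursts than to trigger them: the same weights under Poisson give frequent, extended bursts. A Poisson refit is no rescue, since bursting then becomes very sparse. Before sending anything, I'll make the generator sample Poisson(gλ), with an independent g from Gamma(shape 0.2, scale 5) per electrode and bin. Then I'll check free-running durations, sizes, intervals and activation order against the recording.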